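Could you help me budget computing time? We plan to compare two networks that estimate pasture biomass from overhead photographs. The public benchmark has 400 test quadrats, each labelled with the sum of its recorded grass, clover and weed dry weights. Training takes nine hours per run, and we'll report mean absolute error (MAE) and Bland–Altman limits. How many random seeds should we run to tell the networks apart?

The number depends on something that all your runs share, which is an answer key added up from individual records. A gross slip in any record passes into its total, and a model that predicts sensibly is charged for the difference. Replication can't average that away, because every replicate meets the same mistake.

I don't know that your benchmark has such slips, but imagine 20 g of clover entered as 2,000 g. That one quadrat would raise a residual standard deviation of 15 g to about 100 g. Both networks would look imprecise, with nearly identical limits, and you could spend weeks on seeds before wrongly calling them equivalent.

So schedule a label audit first, before anyone sees predictions. Tabulate quartiles, standard deviations and extremes in every split, looking for more herbage than a quadrat could grow. Compare each fraction with its usual range, check that fractions match totals, and open the photographs of flagged quadrats. Correct a weight only on independent evidence, then recompute its total. Keep truly lush quadrats, exclude irreparable ones from the corrected set, and log each change.

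Then run a few pilot seeds, and choose the final number from their spread on the audited labels. If anything changed, report every run against both original and corrected labels, with the counts altered or excluded.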